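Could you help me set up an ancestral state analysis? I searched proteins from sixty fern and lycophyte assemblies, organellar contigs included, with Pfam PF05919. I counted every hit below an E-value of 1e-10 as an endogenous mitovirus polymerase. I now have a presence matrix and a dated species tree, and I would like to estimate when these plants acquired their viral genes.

Your matrix rests on PF05919 alone, and plant genomes encode maturases and group II intron proteins. Such reverse transcriptase (RT) relatives have been included in that profile's source alignment, so they can pass strict cutoffs. An inherited maturase would then look like an ancient viral acquisition. Rebuild the matrix before dating anything.

1. Infer a tree from your release's source alignment, and locate the RNA-dependent RNA polymerase (RdRp) and RT groups through their characterized members.
2. Make one profile per group. If there is no RT group, compare your hits against known RTs anyway.
3. Subtract each hit's RT bit score from its RdRp bit score, and retain clearly positive values. Use known RTs and RdRps withheld from training to judge which margins are too close.
4. Drop survivors with strong RT BLAST matches or RT-like PalmScan cores. Require two further kinds of support, such as a PalmScan RdRp core and a BLASTP score above 50 bits against a known RdRp.
5. Confirm integration from host flanking DNA.

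Then reconstruct gains on your dated tree using the confirmed loci.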